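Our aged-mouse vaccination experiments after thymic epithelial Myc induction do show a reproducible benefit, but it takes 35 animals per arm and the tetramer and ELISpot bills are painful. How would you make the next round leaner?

I'd first screen for regrowth, if you don't already. Myc induction may enlarge the thymus in only about a third of mice, even with good reporter expression, so your effect of about 0.7 standard deviations may be a larger one diluted.

1. Classify mice by ultrasound before vaccination, with a cutoff calibrated against thymic cellularity. Pilot about ten each of enlarged transgenics, unenlarged transgenics and doxycycline-treated littermates. You save mainly on assays, since you must induce at least three transgenics per enlarged mouse until you know your rate. Regrowth isn't randomized, so check baseline health and also report the fraction enlarged and the pooled comparison, weighted accordingly.

2. Choose one primary readout. I'd use blood tetramer counts at your established peak and reserve ELISpot for a random 8 to 10 per arm as a functional check. Freeze the remaining splenocytes.

3. Titrate the reagents. Tetramers often work at a half or a quarter of the suggested amount in 25 to 50 µl, and the NIH Tetramer Core supplies eligible labs cheaply. Coat your own ELISpot plates and run one peptide pool in duplicate.

4. Measure blood naive CD8 frequency before induction and use it as a covariate. A correlation of 0.5 with the response would bring 35 to about 27 per arm. Don't adjust for post-induction values, since they contain your treatment effect.

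5. If arms stay large, plan an interim analysis at about 20 per arm, with O'Brien-Fleming boundaries and a futility rule, so clear results spare the second batch.

Before ordering anything, resample your existing data to see which readout and time point need the fewest mice.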